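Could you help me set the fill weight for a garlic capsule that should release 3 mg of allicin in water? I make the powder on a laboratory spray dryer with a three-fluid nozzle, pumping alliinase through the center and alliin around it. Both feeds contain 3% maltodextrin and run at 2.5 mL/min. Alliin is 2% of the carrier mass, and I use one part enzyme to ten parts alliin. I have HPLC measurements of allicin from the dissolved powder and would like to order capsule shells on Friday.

Most people would divide 3 mg by the measured allicin per gram and order shells to fit. That could commit you to an oversized capsule, because your feed arrangement can cost a fifth or more of the yield. Alliin probably diffuses into the droplet core, where your enzyme stays wet and active longest, and becomes unstable allicin during drying.

1. Dissolve two portions of your powder, add fresh alliinase to one, and assay both after an hour. The ceiling is 0.46 mg of allicin per mg of alliin. A shortfall that fresh enzyme cannot repair points to substrate already lost.
2. Make a batch with alliin in the inner channel and alliinase in the outer. Use a 120 °C inlet and an outlet no hotter than 50 °C. In maltodextrin, the enzyme needs little shelter.
3. Check that this batch matches a blend of separately dried enzyme and substrate at the same loadings, since the evidence comes from only one dryer.
4. Divide 3 mg by the new yield in mg/g to get the fill weight in grams, and keep the capsules sealed and dry.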